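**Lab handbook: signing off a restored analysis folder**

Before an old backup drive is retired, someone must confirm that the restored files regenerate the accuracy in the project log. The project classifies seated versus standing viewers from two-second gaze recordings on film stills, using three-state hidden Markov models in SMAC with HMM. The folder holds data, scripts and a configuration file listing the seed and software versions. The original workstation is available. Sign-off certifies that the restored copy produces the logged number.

Most people would simply rerun the script with its saved settings, and that is correct here.

Ten preset seeds are needed when judging whether weak classification holds up. With these film-still models, within-condition scaling, one principal component and leave-one-out discriminant analysis, the seed shifts accuracy by a few percentage points and changes significance. This sign-off asks only whether one calculation can be repeated, and its seed is on file.

1. Use the original workstation and listed software versions, so that the restored files are the only thing being tested.
2. Set the recorded seed where the script originally set it. This gives the fitting routine the same random numbers as before.
3. Run the unchanged script once from the raw data. Altering preprocessing or trying other seeds would produce a different calculation.
4. Compare the output with the log at the precision recorded, since rounding can otherwise look like a mismatch.
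5. If they match, note the seed and versions so that the next person can repeat the run, and sign off the folder as reproducing the logged number.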